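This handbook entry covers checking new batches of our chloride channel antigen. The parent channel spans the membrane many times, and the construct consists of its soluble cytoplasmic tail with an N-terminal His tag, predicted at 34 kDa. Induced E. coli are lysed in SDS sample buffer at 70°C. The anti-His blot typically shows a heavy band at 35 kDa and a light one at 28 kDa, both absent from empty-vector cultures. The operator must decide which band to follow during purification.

1. Check what the construct contains. Proteins with many transmembrane helices can aggregate in heated SDS, giving a convincing band near the predicted mass while the monomer runs lower. Those need comparison with a cold, unheated mild-detergent extract. This construct includes none of the channel's membrane helices, so keep the standard heated preparation.
2. Run the lysate beside a ladder and the empty-vector control, because this gives approximate sizes and identifies host proteins that bind the antibody.
3. Take the 35 kDa band as the expected full-length product. Soluble proteins generally migrate near their calculated mass, and a difference of 1 kDa is within the accuracy of the gel.
4. Record the 28 kDa band as a probable fragment. It retains the N-terminal tag, so it most likely lacks part of the other end.
5. Purify in the cold with protease inhibitors to limit further clipping, and pool the fractions richest in the 35 kDa band. Check them on a gel, since the tagged fragment can also bind nickel resin.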